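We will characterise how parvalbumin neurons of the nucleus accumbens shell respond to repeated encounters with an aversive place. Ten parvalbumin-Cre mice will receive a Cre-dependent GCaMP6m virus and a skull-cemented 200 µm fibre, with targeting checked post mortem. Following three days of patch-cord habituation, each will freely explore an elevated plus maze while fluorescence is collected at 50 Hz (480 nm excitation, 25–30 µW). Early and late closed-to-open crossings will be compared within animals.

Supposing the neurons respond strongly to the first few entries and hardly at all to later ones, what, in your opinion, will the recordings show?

Let's draw everything that touches these neurons or their signal. First comes the blue light, which excites GCaMP but also bleaches it, along with the autofluorescence of the patch cord and adhesive. Since late entries follow more exposure, could fading imitate habituation? We would have to lose most of the responsive indicator to erase a strong transient. At 25–30 µW over a maze session lasting minutes, we expect modest baseline drift and negligible heating, and we can fit that drift.

Next come the fibre, cement and cord. The implant causes some scarring, and GCaMP buffers some calcium, but both are essentially constant within a session. The cord can bend as the mouse turns, and with one excitation wavelength we have no reference for movement or blood absorption. Still, the fibre is cemented and the mice are accustomed to the tether. To hide our effect, artefacts would have to rival a strong calcium response and consistently coincide with crossings. That is unlikely with adequate expression, although these neurons are sparse and some animals may give dim signals.

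Finally, handling habituates the mouse to the cord, but it gives no exposure to the open arms, so the first entries remain novel.

We should therefore see clear fluorescence rises around the first few closed-to-open crossings, shrinking to little or nothing on later ones. We would calculate ΔF/F after drift correction and compare each crossing with its own preceding baseline. The early-minus-late difference should be positive within animals, reflecting the real decline in the neurons' response.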